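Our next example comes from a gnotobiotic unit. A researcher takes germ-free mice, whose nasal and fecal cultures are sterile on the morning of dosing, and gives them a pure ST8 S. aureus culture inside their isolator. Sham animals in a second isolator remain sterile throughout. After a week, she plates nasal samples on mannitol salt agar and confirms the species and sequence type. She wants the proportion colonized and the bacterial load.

Can she take those plates at face value? With ordinary commercial mice, we would hesitate. They can bring their own S. aureus, even ST8, and yield only that resident, so a failed inoculation looks successful. There we would screen each shipment and type more finely than MLST. But her mice were verified germ-free and kept in an isolator, so there was no resident to mistake for the inoculum. She should go ahead, divide positive mice by inoculated mice, and calculate load from the colony counts, dilution and plated volume. Further typing is unnecessary.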